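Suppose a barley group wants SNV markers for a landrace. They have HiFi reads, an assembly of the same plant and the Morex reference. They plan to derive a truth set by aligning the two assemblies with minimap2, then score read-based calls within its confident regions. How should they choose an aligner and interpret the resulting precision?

Every read has an origin in the sample and a destination in the reference. When its origin has no one-to-one counterpart, it can still align to related sequence, where the differences resemble variants. A confident-region mask selects destinations only, so these reads can get through. Precision is TP/(TP+FP), with TP counting true calls and FP false ones, and such reads raise FP. This happens in plants that differ extensively from their reference, as maize lines do, which makes barley worth checking.

It follows that removing reads by origin should remove their false calls, and simulation makes origins known.

1. Generate HiFi reads from the landrace assembly at roughly 10-fold and 30-fold.
2. Form a second set containing reads whose bases come more than half from one-to-one regions.
3. Align each set to all of Morex. Begin with minimap2, since Winnowmap2 gives lower small-variant F1 against this kind of truth across the plants examined.
4. Call variants identically and score one chromosome.

If the second set regains the lost precision, attribute that loss to mismapping. Otherwise, inspect the truth set, dosage errors and indel artifacts.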